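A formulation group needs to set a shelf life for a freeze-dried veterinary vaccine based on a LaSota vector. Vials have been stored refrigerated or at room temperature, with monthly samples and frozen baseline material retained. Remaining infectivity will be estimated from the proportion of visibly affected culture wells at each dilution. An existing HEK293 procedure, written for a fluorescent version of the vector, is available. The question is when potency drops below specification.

Potency will be read on adherent Vero in serum-free VP-SFM. HEK293 can display a reporter well yet show only solitary rounded cells with the vaccine, understating potency and shortening the apparent shelf life. DF-1 may reveal nothing. Because evidence is sparse, baseline vaccine will first be compared across cells and media in triplicate, favoring prompt, distinct damage, the highest titer and healthy mocks.

We will seed 15,000 cells per well in 100 µL of medium with glutamine, then substitute 100 µL of diluted vaccine containing 1 µg/mL TPCK-trypsin the next day. Mocks will get equal trypsin and excipients. After 4 and 7 days at 37°C, aggregates or monolayer breakdown absent from mocks will define positives, with baseline vaccine as the reference.

Log10 TCID50/mL equals x + d(S − 0.5) − log10(V), for log10 reciprocal x of the last all-positive dilution, log10 step d, summed positive fractions S from that dilution inclusive, and inoculum V in mL. We will plot this against storage time, allowing for roughly 35% variation between plates.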